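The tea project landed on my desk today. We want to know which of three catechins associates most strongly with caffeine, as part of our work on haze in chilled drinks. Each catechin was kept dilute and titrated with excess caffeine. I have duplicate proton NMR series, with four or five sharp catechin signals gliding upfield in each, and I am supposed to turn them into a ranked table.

My first thought was to choose a convenient peak from each catechin. But those peaks aren't equivalent probes, and protons within one compound can disagree enough to reshuffle my table. A plain mean would give barely moving signals as much say as good ones.

I'll start by fitting every nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), where L is the caffeine concentration. Caffeine stacks with itself, so I must check that this model is adequate. Plotting log Kd against the largest observed shift change will show me whether the extremes belong to weak responders.

If the outliers are small or nearly linear, I'll fit one common Kd per catechin, with separate endpoints for each proton, and list the individual estimates beside it. If large, saturating curves still conflict after pH, metal and referencing checks, I'll report them separately. A catechin giving only straight lines stays unranked.

Finally, I'll bootstrap the intervals and rerank with each proton withheld. I'll claim only the orders that hold, and ask for calorimetry before anyone reformulates.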